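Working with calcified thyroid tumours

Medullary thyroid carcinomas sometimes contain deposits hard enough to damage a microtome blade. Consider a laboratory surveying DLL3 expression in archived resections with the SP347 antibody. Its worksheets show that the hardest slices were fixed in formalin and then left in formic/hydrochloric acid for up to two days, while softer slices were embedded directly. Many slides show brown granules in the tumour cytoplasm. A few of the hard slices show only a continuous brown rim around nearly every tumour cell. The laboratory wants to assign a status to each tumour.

It seems reasonable that any stain which survives harsh treatment must be real. With SP347 this reasoning fails. Exposure to formic/hydrochloric acid, at about pH 0.1, for 24–48 hours can both fade true expression and produce membrane staining on cells that lack DLL3. Prior fixation does not prevent it, and the mechanism is unproven.

Begin by attaching the decalcifier's composition and the exposure time to every block. Then describe the cytoplasm and the membrane separately. Authentic staining is typically granular and cytoplasmic, although a membrane component may accompany it in routinely processed tumours.

The decisive step is to set aside any block that combines prolonged strong acid with purely membranous staining. Report it as "indeterminate, possible decalcification artefact". Even a rim on every cell does not earn a place among the positives. Nor is the tumour negative, for the acid may have removed real granules.

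Next, stain an undecalcified slice of the same tumour, or one treated by a validated gentle process, and take the status from that. Another section of the affected block carries the same damage. An ordinary slide control gives no warning because it never entered the acid.

To validate a process, run replicates of negative, low-expressing and higher-expressing material through it for the times really used. Compare them with matched material given just 24 hours of neutral buffered formalin. Only the negative material can clearly show that staining has been created. Have two readers score fresh sections from 0 to 300:

H-score = (1 × % weak) + (2 × % moderate) + (3 × % strong).

They must also inspect localisation, which the formula ignores. Accept the process when negatives remain negative, low expression is still visible, the pattern is unchanged, and scores move about as little as they do between replicates and readers.

This caution rests on sparse cell-line evidence. One- to two-hour exposures, EDTA and other antibodies each need their own check.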